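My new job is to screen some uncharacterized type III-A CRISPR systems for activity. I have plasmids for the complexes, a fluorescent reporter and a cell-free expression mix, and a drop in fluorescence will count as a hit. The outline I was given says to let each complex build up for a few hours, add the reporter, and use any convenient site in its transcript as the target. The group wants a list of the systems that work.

A quick run of that outline could list working systems as inactive. The head start that benefits Cascade can wipe out Csm repression, and a late target may also conceal activity. So I will combine all the plasmids at time zero and aim several guides near the transcript's beginning. I will divide each blank-subtracted endpoint by that of its nontargeting control and leave negatives marked as unresolved. Neither precaution has been tested widely, so before allowing any delay I would try a successful guide on both schedules, with separate controls.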